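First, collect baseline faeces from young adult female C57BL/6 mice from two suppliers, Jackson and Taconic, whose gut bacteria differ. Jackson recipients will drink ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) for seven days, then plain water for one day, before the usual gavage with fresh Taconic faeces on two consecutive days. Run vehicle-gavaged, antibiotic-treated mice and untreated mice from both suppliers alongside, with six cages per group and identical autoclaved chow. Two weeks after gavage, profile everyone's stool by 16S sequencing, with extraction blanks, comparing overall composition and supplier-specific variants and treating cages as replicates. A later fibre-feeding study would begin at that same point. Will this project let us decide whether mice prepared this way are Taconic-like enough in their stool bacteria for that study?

Antibiotic carryover could reduce engraftment. A mouse drinking about 4 mL daily takes in 4 mg of neomycin and 2 mg of vancomycin, both poorly absorbed. With gut transit of roughly six hours, one day on water allows several clearances, perhaps lowering concentrations tenfold to a hundredfold. Inhibitory amounts could remain at the first gavage, with less at the second. However, this belongs to the preparation being evaluated. If it leaves Taconic organisms missing or lets Jackson residents rebound, the comparison with untreated and vehicle-gavaged mice will show that.

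Cage effects could exaggerate precision, because cagemates eat each other's faeces, but cages are already the replicates. Six per group gives a standard error for a group difference of about 0.6 times the between-cage standard deviation, so differences approaching two standard deviations should be reliably detected. Supplier differences are usually large and include taxa present in one colony and absent from the other. That is enough resolution to distinguish substantial conversion from partial or failed transfer.

Misleading sequence signal is also unlikely. Two weeks allows dozens of gut transits, so DNA from dead inoculum will be gone. Recovered stool holds around a billion bacteria per pellet, overwhelming reagent contamination, and extraction blanks cover any unexpectedly sparse samples. Although 16S cannot separate every strain, baseline samples and vehicle controls help distinguish donor variants from returning residents.

Drift over time would matter if the measurement and the intended use were separated. Here, sampling falls exactly when fibre feeding would start, and the Taconic reference mice are sampled concurrently on the same chow. The question also concerns stool bacteria, which is the material being measured.

Yes, the project is very likely to support that decision, and it should go ahead as planned. The transfer may or may not produce a close Taconic match, but either outcome would be interpretable and would show whether this preparation suits the fibre study.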